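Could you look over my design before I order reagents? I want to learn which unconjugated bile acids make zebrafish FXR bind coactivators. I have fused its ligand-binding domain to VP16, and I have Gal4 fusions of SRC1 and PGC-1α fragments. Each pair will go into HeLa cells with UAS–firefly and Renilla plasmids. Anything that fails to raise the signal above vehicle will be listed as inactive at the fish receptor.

Your light signal arises when FXR binds the coactivator, an interaction that can depend on its partner RXR even though Gal4 holds the DNA. Without extra RXR, HeLa cells can miss weak agonists with SRC1 and even potent ones with PGC-1α. Before listing anything as inactive, cotransfect unfused RXRα, titrating around 5 ng per well of a 96-well plate at constant total DNA. The need is untested for your fish construct, so compare each coactivator with and without RXR, using vehicle and strong and weak agonists. Keep the lowest dose that responds reliably.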